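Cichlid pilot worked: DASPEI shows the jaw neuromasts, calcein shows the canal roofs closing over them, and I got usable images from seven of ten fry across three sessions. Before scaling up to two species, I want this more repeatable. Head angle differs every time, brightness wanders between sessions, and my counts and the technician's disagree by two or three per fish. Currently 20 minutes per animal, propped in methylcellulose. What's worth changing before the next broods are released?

Fix head angle first, because it probably drives some of the brightness and counting differences too. Replace the methylcellulose with a 2% agarose dish with moulded grooves in several widths, and hold each fry belly up under buffered anaesthetic. Adjust roll until the eyes look symmetrical, and pitch until the jaw tip and a rear landmark are in focus together. Keep a reference image on screen and take a short focus series. For fry that won't stay put, use 1% low-melting agarose, leaving the mouth and gills clear.

For brightness, make DASPEI fresh from frozen single-use aliquots and fix the concentration, temperature, staining time and rinses. Stagger the fish so each is imaged at the same interval after rinsing, since the signal fades. Check the calcein's pH, lock exposure, gain and zoom, and photograph a fluorescent reference slide each session. If the slide varies, look at the lamp or camera, and if only the fish vary, look at the staining. Repeated DASPEI may label unreliably in sticklebacks, though this is unsettled and may not apply to cichlids. If later sessions stay patchy, compare with stage-matched siblings stained for the first time, and if those label better, use DASPEI once per fish and follow the roofs with calcein alone.

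You can tackle the counts now by each marking the pilot images independently in Fiji and overlaying the marks. Disagreement on the same image means you need written rules for faint spots, close pairs and where the jaw series ends. If you agree on images but differ at the scope, positioning or fading is responsible. Score each canal neuromast by position as present, absent or not visible, with roof state recorded separately. Calcein and DASPEI overlap in the green channel, so if bright roofs are hiding neuromasts, image DASPEI before applying calcein, or try alizarin red S for bone, checking for bleed-through.

Before the broods arrive, remount and image five fry twice, then both count them blind. Agreement within one neuromast and nine usable fish in ten would be a reasonable target, and the grooves should cut your handling time too. In the main study, mix both species in each session and record standard length, so you can compare them at matched sizes.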